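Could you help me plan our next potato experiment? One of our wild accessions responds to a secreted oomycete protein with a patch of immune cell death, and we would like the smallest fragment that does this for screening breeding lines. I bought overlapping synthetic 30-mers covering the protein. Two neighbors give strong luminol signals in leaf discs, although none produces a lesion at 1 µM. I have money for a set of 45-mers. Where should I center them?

Hold that order, and test the region you have already found as a carrier fusion. A free peptide can trigger reactive oxygen species (ROS) without visible death even when the same segment kills as a fusion. Buying longer peptides could therefore give you an inflated minimum.

1. Finish the ROS map with peptides. Retest those negative at 1 µM at 10 µM, trim the overlap between the active neighbors, and compare half-maximal concentrations (EC50) to define a core.

2. Move the lesion work to fusions, which is the change that matters most. In E. coli, express the core, the core with four native residues on each side, and stepwise truncations behind an N-terminal His tag and maltose-binding protein (MBP). Purify on nickel resin and leave the carrier on.

3. Titrate the full protein in your accession from about 1 nM to 1.5 µM. Use all fusions at one molarity well above its EC50, such as 1 µM for an EC50 in the tens of nanomolar.

4. Put identically purified MBP and the full-length fusion on every leaf, and compare the fused and free core. Score on days two to five in three independent experiments.

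5. Accept a fragment as inactive at that dose only if its fusion repeatedly looks like MBP while a longer one kills. Verify the insert by mass, since its loss barely shifts a gel band.

6. Scan the core with alanine substitutions, using fusions for lesions and peptides for ROS. Shared essential residues favor one epitope. Confirm that inactivating changes remove both responses from the full protein.

Give the breeders each minimum with its readout, format and dose, because an active fusion may not work without MBP. The evidence for this format effect comes from one fungal protein family, so step 4 is your check in potato.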